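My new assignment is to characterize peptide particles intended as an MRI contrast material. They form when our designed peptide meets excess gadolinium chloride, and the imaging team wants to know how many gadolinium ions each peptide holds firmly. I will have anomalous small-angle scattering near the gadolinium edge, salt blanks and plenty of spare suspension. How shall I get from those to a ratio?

The standard treatment is blank subtraction followed by a homogeneous-sphere fit, but that credits the peptide with every ion enriched in a particle, attached or not. For one short peptide aggregated in excess terbium chloride, the answer comes out about an order of magnitude high.

I'll therefore describe my spheres as peptide–gadolinium complex, peptide-free gadolinium chloride and water. I'll fit the nonresonant, cross and resonant terms jointly and take my estimate from the complex alone.

Is that certain to work? I can rely on it for that one peptide with terbium, lutetium or both, and for the mixtures it matches chemical analysis. With gadolinium and our peptide, it is a sensible default that needs checking.

So I'll split a batch, scatter from one portion and briefly wash a pellet from the other. Optical emission spectroscopy will give the pellet's metal, and ultraviolet absorbance its peptide. Should the homogeneous ratio agree, the simple fit will do. Should it be much greater, the imaging team gets the complex's ratio with the pellet result beside it.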